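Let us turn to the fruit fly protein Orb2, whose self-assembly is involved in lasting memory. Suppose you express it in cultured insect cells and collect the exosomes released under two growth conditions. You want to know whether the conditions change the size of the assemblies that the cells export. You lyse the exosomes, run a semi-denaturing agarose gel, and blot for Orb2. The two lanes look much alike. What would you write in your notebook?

You can write that the SDS-resistant polymers look similar. Yet one sample could be rich in dimers and trimers without your knowing, because agarose blurs small species together and detergent dismantles fragile ones. To see them, you must tie neighboring subunits together while the exosomes are still intact.

Suspend the exosomes in PBS, avoiding Tris, whose amine competes for the reagent. Balance the samples for Orb2 itself. Take 10 µL, add 5 µL of fresh 0.015% glutaraldehyde to reach 0.005%, and allow 15 minutes at 37°C. Quench using 1 µL of 1 M Tris-HCl at pH 8. Now you may denature in SDS sample buffer. Run a 4–12% Bis-Tris gel, leave its top attached, wet-transfer to PVDF, and probe.

A band at three times the monomer's apparent mass is roughly a trimer. Measure what proportion of each lane is monomer, discrete oligomer, and larger material, and repeat with independent harvests.

Now, would a smear prove aggregation? It would not. Soluble protein can smear when cross-linked inside exosomes, possibly because it is crowded there, while lysate from the same cells gives clean monomer. So always treat both exosomes and lysate from cells whose Orb2 is entirely soluble. Since this recipe rests on limited experience with a yeast protein, titrate the glutaraldehyde, seeking a dose that exposes oligomers but leaves that control lysate monomeric.

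Check your loading with untreated portions, and blot for a vesicle marker. Sonicate one portion before cross-linking, since bands that remain are less likely to reflect confinement. Cross-link 10 µg of each donor lysate as well, remembering that similar cells can export different cargo.

Finally, read the ladder comparatively. Missed links make assemblies look smaller, partners add mass, and long polymers still belong on agarose. Should you later connect the pattern to seeding, count the particles first, because vesicle number could explain the activity.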